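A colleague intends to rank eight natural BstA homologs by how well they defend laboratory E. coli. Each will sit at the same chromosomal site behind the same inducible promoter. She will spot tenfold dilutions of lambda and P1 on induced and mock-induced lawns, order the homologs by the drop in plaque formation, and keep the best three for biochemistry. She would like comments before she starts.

Measure phage multiplication in liquid for all eight homologs before discarding any. With BstA induced from the E. coli chromosome, that measurement frequently reveals more protection than spotting does, and it is said to be more repeatable as well. A homolog near the bottom of her plate ranking could be a strong defender in broth. Retesting only the three winners would never uncover it.

The shared site and promoter are good choices, and the plates should stay. She should add the following work, in biological triplicate.

1. Compare induced and mock-induced growth without phage. A homolog that slows its host could earn a high rank for the wrong reason.
2. Grow each strain in LB to OD600 0.4. For lambda and P1, use these growing cells and not diluted stationary cultures. Supplement the infections and the lawns with 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4.
3. Split each culture, and give one half inducer and the other a mock treatment for 15 minutes at 37°C.
4. Bring 0.2 mL portions to 100–1000 PFU/mL of phage and shake them at 37°C for 2–4 hours, using the same interval for every homolog.
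5. End each infection with 20 μL of chloroform, then vortex and centrifuge. Count the phage in the input and in each supernatant on a permissive, defense-free strain.
6. Express multiplication as final titer over starting titer. Score protection as mock-induced multiplication divided by induced multiplication.

She should look at the mock-induced tubes before trusting the scores. If the phage has hardly increased there, or has already hit its ceiling, the dose or incubation needs adjusting.

The final table should list plate and liquid protection separately for each phage, so that every rank is tied to an assay. With that addition the plan can go ahead, and any homolog that excels in liquid stays in contention for the biochemistry.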